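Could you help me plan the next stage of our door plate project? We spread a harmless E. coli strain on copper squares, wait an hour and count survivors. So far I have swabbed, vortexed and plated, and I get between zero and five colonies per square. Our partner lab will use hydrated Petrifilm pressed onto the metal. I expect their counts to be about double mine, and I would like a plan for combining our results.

Keep the datasets separate, because pressed film can give 100–1,000 times more colonies than swabs on copper, although they nearly agree on stainless steel. Copper-injured cells probably recover on gel but die during rubbing and vortexing. Run both methods on separate, equal areas of copper and steel, with matched timing, medium and incubation. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) estimates the copper-specific gap. Plate all the swab liquid, treat gaps involving blanks as lower bounds, and report efficacy by method.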